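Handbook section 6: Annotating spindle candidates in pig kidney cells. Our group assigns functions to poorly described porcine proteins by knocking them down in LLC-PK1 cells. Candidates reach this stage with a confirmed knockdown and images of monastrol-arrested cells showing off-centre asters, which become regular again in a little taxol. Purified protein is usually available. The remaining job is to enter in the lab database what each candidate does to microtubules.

Entering "growth inhibitor" now could record the opposite of the protein's real function. Loss of an assembly promoter can also give off-centre asters that taxol corrects, and extra siRNAs only address specificity. Steps 2 to 4 therefore decide the entry.

1. **Confirm the hit.** Score asymmetry after three hours in 70 µM monastrol, with and without 2 nM taxol. Record a rescued increase as "involved in spindle microtubule dynamics, direction undetermined", since either kind of regulator could be responsible.

2. **Measure regrowth.** Keep control and depleted cells on ice for an hour, add warm medium, and fix a time course. Calculate prometaphase spindle volumes from z-stacks. Slower recovery suggests that the protein supports assembly. Always include time zero, because surviving microtubules can hasten recovery without faster polymerisation.

3. **Test polymerisation.** Combine 1 µM protein, 1 mM GTP and 2.5–5 µM tubulin at 37 °C, and follow absorbance at 340 nm. Choose a tubulin level at which buffer and BSA controls stay unassembled, so that promotion is visible. Confirm filaments by microscopy, as aggregates and bundles scatter light too. To look for inhibition, raise tubulin until controls assemble.

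4. **Test stabilisation.** Polymerise 12 µM tubulin for an hour without taxol, titrating the protein up to about 5 µM. Chill for 30 minutes, spin cold, and calculate pellet/(pellet + supernatant). A value above the buffer control indicates protection of the polymer.

5. **Assign the role.** Do so when cells and biochemistry agree, even against the customary aster reading, because these tests reveal direction.

6. **Track mitotic EB3 comets before mentioning plus-end speed.** Bulk assays blend nucleation, elongation and stability, and losing a promoter might still accelerate individual ends indirectly.

The evidence behind this precaution is narrow, comes from human cells, and is not matched in every lab. Check it in our line by logging each candidate's aster phenotype beside its independently determined role.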